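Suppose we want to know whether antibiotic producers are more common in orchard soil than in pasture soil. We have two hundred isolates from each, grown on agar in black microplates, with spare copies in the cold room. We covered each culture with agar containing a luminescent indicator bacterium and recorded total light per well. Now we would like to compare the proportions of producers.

Before comparing proportions, we need counts we can trust. Poorly diffusing antibiotics can leave indicator cells glowing around an overlay's rim, so a soil rich in such producers could look barren. Regrow the spares, add the indicator in broth, and read at 24 and 48 hours. Competition also dims wells, so count only those at or below the mean of indicator-free blanks plus four standard deviations. How much broth helps depends on the indicator, so check with known producers and nonproducers. Then confirm your hits and compare the soils.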